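Dear student,

Whenever an instrument cannot tell a group from an individual, it finds too few individuals and gives each too much.

At overactive fly synapses, the small spontaneous signals normally attributed to one vesicle probably come from several released together. Physiologists get a better unit by lowering calcium until stimulation usually releases nothing, then measuring the smallest recurring response.

Purified lentiviral delivery vectors look oversized by light scattering because they travel in clumps, probably held by envelope sugars. Adding enough serum can disperse them and bring the apparent size down towards that of one particle.

Your project brought both to mind.

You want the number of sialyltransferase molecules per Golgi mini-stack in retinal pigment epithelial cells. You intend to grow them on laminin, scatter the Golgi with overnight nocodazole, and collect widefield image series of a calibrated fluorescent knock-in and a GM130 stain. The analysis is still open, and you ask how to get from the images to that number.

Your spots, like those signals and clumps, come with no guarantee of being single. If some contain two stacks, dividing by spots will exaggerate the enzyme in each. We have no equivalent of serum that reliably separates stacks, so follow the physiologists and establish the unit.

Endothelial cells can retain about half their dispersed Golgi objects as dimers, a 1.5-fold bias. Other labs' findings vary, and your cells may differ. Use electron microscopy to look for pairs and measure a single stack, which is about 0.6 μm long in endothelium. Deconvolve the GM130 images, keep touching pairs together, and divide each object's length by your unit, rounding to at least one. Report summed molecules over summed stacks for each cell, with the dimer fraction you find.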